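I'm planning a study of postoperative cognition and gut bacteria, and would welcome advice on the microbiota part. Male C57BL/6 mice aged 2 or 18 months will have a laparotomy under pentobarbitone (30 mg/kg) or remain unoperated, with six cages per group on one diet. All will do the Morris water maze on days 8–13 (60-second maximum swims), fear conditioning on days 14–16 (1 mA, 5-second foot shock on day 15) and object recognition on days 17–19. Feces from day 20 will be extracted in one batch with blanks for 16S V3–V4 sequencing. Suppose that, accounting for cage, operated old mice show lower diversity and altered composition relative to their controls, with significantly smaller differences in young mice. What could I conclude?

If this result misled despite clean blanks and proper cage replication, one candidate would be the behavioural testing, since swimming, shock and handling can shift gut bacteria. However, every group receives them, so shared effects, and even age-specific ones, drop out of the operated-versus-control comparisons. Testing would have to affect operated old mice selectively and strongly, with the effect lasting five days after the shock and a week after swimming. That is unlikely to be the main explanation, and would itself be an age-dependent consequence of the operation.

The other step the controls cannot separate is anaesthesia, which only operated mice receive. One pentobarbitone dose is unlikely to dominate the microbiota 20 days later, although slower recovery and reduced feeding in old mice could contribute. These belong to the procedure's overall effect. Separately, 30 mg/kg is below usual surgical doses for mice, so adequate anaesthesia and analgesia should be agreed with the veterinarian beforehand.

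The supported conclusion would be that laparotomy with anaesthesia leaves a larger disturbance of the fecal microbiota at day 20 in old than in young male mice, under this testing schedule. The significant age-by-surgery interaction, with cage accounted for, is the right evidence for that claim. It concerns diversity and relative abundance, and one time point cannot distinguish a larger initial disturbance from slower recovery. Showing that the bacteria cause any cognitive change would require an intervention such as microbiota transfer.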